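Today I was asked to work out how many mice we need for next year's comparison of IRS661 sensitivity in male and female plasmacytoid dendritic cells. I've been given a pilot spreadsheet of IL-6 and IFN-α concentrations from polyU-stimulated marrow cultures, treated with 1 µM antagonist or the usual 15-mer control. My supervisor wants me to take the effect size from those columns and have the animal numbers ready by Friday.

My numbers depend on that control being inert. It can induce both cytokines alone and raise polyU-driven IL-6 while sparing polyU-driven IFN-α, so I could overestimate inhibition and request too few mice. The evidence is limited, so I need a direct check. I'll repeat the pilot with vehicle, IRS661 and an equimolar scramble matched for length, composition and backbone. Each gets medium, transfection reagent alone and complexed polyU, with both cytokines measured throughout. I'll calculate animal numbers only once the scramble stays at baseline without agonist and neither raises nor lowers stimulated responses.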